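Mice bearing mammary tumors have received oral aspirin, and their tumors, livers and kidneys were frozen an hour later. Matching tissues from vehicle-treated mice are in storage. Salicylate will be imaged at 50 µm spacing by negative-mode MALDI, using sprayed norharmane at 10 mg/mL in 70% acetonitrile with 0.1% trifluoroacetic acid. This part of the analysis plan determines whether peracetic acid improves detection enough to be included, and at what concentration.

A quick comparison of 1, 10 and 100 mM could wrongly conclude that the additive is useless or harmful. The lowest level does little and the others suppress signal, leaving the helpful region around 5 mM unsampled. Its boundaries remain poorly characterized, so we will test 2, 3.5, 5 and 7 mM against unmodified matrix.

For each formulation, three equal droplets of 1 mM salicylate will be dried on vehicle sections of every tissue. Spray settings will be identical throughout. The primary endpoint will be mean droplet intensity at m/z 137.02 divided by the corresponding control mean. We will not use an internal standard ratio for selection, because enhancement shared by both compounds cancels.

Crystal appearance on tissue will be the second criterion, since sensitivity tends to fall as crystals enlarge and become patchy. A formulation qualifies if polarized light shows fine, homogeneous coverage and its advantage exceeds the spread among replicates. Between equivalent formulations, we will take the more dilute.

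Final acceptance requires blank unspotted vehicle tissue, no evident delocalization in dosed tissue, and confirmation by fragmentation to m/z 93.03.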